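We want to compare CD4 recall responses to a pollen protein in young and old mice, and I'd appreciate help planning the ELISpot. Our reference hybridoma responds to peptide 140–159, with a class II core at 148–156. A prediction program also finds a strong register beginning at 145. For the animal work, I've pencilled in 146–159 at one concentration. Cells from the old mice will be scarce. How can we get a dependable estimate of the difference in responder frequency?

Settle the peptide before using those cells, and make 144–159 your provisional choice. It includes four native residues ahead of the core. Stopping at P-2, as 146–159 does, can sacrifice severalfold potency and some maximal response. At a single dose you could miss less sensitive cells, distorting the age comparison if sensitivity differs between groups.

The predicted register is no reason to discard 145. That residue may help your epitope more than its competing frame hurts. Keep it unless removal improves stimulation, and keep the core native.

Use the hybridoma to titrate 140–159, 144–159, 145–159 and 146–159 together, with identical termini chemistry. Also test glycines at 144 and 145, which restore length but may not replace the native side chains. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and shorten only if EC50 and maximum both survive repeat testing.

The P-4 default rests on limited evidence, and one hybridoma cannot represent every clone. Confirm your peptide and dose against the parent on spare splenocytes.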